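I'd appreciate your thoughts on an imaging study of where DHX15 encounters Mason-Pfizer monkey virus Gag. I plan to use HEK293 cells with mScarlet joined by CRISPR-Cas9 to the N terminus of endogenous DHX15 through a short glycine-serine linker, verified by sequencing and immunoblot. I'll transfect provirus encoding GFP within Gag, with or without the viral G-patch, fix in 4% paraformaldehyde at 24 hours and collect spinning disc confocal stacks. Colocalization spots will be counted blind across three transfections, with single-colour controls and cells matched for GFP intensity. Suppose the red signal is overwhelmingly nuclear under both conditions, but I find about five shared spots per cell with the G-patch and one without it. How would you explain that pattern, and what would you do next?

With so much of the red signal in the nucleus, it is fair to ask whether mScarlet has displaced DHX15. But the native helicase is predominantly nuclear, as its work in splicing and ribosome biogenesis requires, so this is the distribution you should expect. You also have endogenous expression, a monomeric tag and a verified fusion. To create your result, the tag would have to cause an association with Gag that depends on the viral G-patch, which is unlikely when the same fusion is present in both conditions. A quick DHX15 antibody stain of parental cells would confirm the distribution.

Chance overlap deserves a little more attention, because matching GFP intensity does not match the number or position of Gag puncta. The deletion would need to reduce the opportunities for overlap roughly fivefold to explain everything. That would be a conspicuous change in Gag distribution, and you can check it in the same stacks by normalising to total puncta and shifting one channel within each compartment. Your single-colour controls already cover bleed-through.

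The likeliest explanation is that the viral G-patch recruits a small fraction of DHX15 to Gag-containing complexes, while most of the helicase stays at its nuclear jobs. This fits the way G-patch motifs bind DHX15. The viral motif is carried on the frameshifted Gag-Pro and Gag-Pro-Pol products, which coassemble with Gag, so modest recruitment is reasonable. The remaining spot per cell may be background or G-patch-independent association.

Next, I would add a lamin stain and classify the spots in three dimensions as nuclear, at the envelope or cytoplasmic, including the pericentriolar assembly region. Then test G-patch point mutants by imaging and co-immunoprecipitation, with and without RNase, and look for DHX15 in purified particles. Earlier time points or live imaging would show where the encounter begins, since a 24-hour image shows only where the partners accumulate.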